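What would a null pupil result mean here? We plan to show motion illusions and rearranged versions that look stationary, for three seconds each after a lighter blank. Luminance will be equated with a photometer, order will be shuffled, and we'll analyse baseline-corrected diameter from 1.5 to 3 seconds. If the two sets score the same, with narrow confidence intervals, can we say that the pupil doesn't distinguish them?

Best answer. Most readers will ask whether a difference in overall luminance could cancel an effect, but your photometer matching covers that.

My concern is the gap between starting the process and starting to score it. Two conditions can separate and reunite within such a gap. In gene expression work, blocking protein synthesis can suppress a transcript that later catches up, probably through stress signalling and lost feedback, so a late sample falsely suggests that the block made no difference.

Your gap contains the point, about 350–500 ms in, where pupil responses can become category-specific. Illusions can cause a short constriction, with recovery under way by about one second. Your window would raise their score towards the controls, and even a precise null would apply only to that window.

Score all three seconds, and prespecify early and late means as well, because a long average dilutes a transient. Fit each person's slope over roughly 400–650 ms and look for more negative values with illusions. If you find them, call the difference stimulus-specific at first. To argue for perception, match contrast and spatial frequency too, then compare people who did and didn't see the same image move, checking that their gaze was equally steady.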